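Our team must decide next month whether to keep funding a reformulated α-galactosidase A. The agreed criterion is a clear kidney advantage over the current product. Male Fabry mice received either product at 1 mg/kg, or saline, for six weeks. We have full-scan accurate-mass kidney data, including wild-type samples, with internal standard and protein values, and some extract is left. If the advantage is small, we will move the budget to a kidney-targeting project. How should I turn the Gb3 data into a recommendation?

Make the funding call on non-hydroxylated Gb3, and agree on that before anyone compares groups. The forms bearing one or two additional ceramide hydroxyls are largely unaffected by infused enzyme, so expect roughly half of total kidney Gb3 to persist with either product. As an illustration, a fixed 45 units plus responsive remainders of 3 and 12 gives totals of 48 and 57. You could abandon a fourfold advantage because it looked like 16%.

1. Search your files for all three hydroxylation classes, from about C16 to C26, unsaturated chains included. Start from non-hydroxylated d18:1/16:0 at neutral mass 1023.67 and add 15.9949 Da per hydroxyl.
2. Use protonated ions with a 2 ppm window, reinjecting if your scans missed part of m/z 750–1600. If you rely on sodium adducts, exclude potassium adducts, which fall within 0.021 Da of apparent hydroxylation.
3. Run pools of the leftover saline and treated extracts to finalize the list, assigning classes on structure alone.
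4. Convert each signal to an amount per milligram of protein using the internal standard, and total each class within each mouse.
5. Calculate the new/current ratio of geometric means for the non-hydroxylated class. A confidence interval wholly below one supports an advantage, while a wide interval spanning one leaves the question open.
6. Show the team 100 × treated/saline for each class and overall, so nobody mistakes an advantage for a cleared kidney.
7. Check that the hydroxylated classes resemble saline, and that sorting by chain length or unsaturation fits no better. Any product that lowers them deserves attention.
8. If both products bring responsive Gb3 to wild-type levels, recommend a lower-dose comparison before deciding.

Do not redirect the budget merely because much Gb3 remains. Those species may be poorly hydrolyzed, in which case better targeting might not help. Also tell the team that the evidence is modest and confined to short treatment of male mice, and that better separation of products is predicted but not yet shown.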